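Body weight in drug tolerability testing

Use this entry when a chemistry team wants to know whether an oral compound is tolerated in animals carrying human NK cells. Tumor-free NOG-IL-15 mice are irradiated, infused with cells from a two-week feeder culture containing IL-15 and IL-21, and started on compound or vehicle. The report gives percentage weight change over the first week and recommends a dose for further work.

Each weight reading reflects the compound, the radiation and the infused cells together. Cells still activated from expansion can pull weight down within two days, steeply for some donors. Vehicle controls reveal this but cannot stop it from obscuring drug toxicity.

1. Move washed cells into RPMI with 10% serum and no cytokines two to four days before infusion, at about one million per mL. This is the essential step, since activation takes time to fade and outlasts a wash on the day.
2. Leave cytokines out of any top-ups, and seed extra cells to offset attrition. The transgene provides IL-15 after transfer.
3. Measure CD69 before and afterward. A fall, with viability, CD16, NKp46 and NKG2D intact, indicates quieter but healthy cells.
4. Infuse ten million washed cells intravenously four days after 0.9 Gy. Weigh beforehand and daily so that humane endpoints are caught promptly.
5. Run every new donor without compound first, because protection is not well established. Expect flat weights, scant plasma human IFN-γ and NK persistence at three weeks. If weight falls, use the full four days or switch donors.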